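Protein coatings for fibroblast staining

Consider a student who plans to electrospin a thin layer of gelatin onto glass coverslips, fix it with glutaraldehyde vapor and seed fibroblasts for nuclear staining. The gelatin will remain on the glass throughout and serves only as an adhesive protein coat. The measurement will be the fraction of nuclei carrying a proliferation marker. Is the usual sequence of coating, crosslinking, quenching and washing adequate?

Moist glutaraldehyde vapor can merge gelatin fibers, which matters when a thin membrane must remain porous. Where freestanding mats fuse or break during mounting, a thick, dissolvable backing of polyvinylpyrrolidone fibers is the first remedy to try.

Here, the gelatin only provides protein for attachment, and it can do so as either fibers or a film. Nothing must pass through it, and the glass supplies permanent support. A soluble layer underneath would merely risk releasing the coating. The student should coat the glass directly, crosslink, quench, wash and seed as usual.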